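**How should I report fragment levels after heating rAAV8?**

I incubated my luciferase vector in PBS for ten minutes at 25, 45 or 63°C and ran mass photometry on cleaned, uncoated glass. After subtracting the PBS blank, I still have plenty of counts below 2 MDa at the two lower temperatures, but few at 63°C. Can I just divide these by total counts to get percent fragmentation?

**Best answer:** No, because those counts may mostly accompany intact capsids touching and leaving the glass, which PBS alone cannot mimic. Above roughly 60°C, VP1/VP2-containing capsids stick, so damaged samples can look cleaner.

Restore the negative masses and calculate U = unbinding/(binding + unbinding) in mirrored capsid windows. If the spreads on both sides of zero shrink as U falls, suspect background. Don't subtract your 25°C sample, since its adhesion differs. Test genome-sized peaks with nuclease, and report fragments only if sedimentation velocity at 230 and 260 nm confirms slower species.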